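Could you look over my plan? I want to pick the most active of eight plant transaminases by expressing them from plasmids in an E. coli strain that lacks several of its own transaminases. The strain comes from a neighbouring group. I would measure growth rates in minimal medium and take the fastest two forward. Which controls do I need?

First grow replicates with empty vector, the native gene and a weak but functional transaminase beside the wild-type parent, all in that medium. With pyruvate decarboxylases in one yeast deletion host, growth is capped, so very unequal enzymes all match the native control. Your strain needs its own test. If native rescue reaches roughly 70% or more of the parent's rate and clearly beats the weak enzyme, screen as planned. Confirm borderline rankings by assay. If the rescues tie or native rescue lags badly, rank by extract activity, or remake the deletions in a healthy parent and retest.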